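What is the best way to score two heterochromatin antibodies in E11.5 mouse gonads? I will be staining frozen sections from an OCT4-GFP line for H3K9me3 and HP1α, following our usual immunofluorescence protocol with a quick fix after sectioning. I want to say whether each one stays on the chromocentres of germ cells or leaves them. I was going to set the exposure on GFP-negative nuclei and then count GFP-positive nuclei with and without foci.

Post-fix your slides for 30 minutes at 37 °C once the embedding medium is off. With a quick fix, H3K9me3 fades or disappears from E11.5 germ cells although it is only reduced. Your GFP-negative nuclei will look normal regardless, so they cannot tell you that a blank is real.

Give an adjacent section 10 minutes at room temperature, stain both for your germ cell marker, and keep the imaging identical. Foci that show up only after the long post-fix were missed because of preparation.

HP1α needs more than this, because it stays undetectable in some germ cells even after extended fixation, although nuclear spreads reveal it. Dissociate fresh gonads and dry the cells gradually on slides covered with fixative containing Triton X-100. Compare mean intensities in DAPI-dense regions of germ and somatic nuclei, and expect H3K9me3 to be lower but present. Spreads may distort levels of non-histone proteins, so be cautious with HP1α intensities.

Score each target as staying on the chromocentres if either extended fixation or spreads show it there.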